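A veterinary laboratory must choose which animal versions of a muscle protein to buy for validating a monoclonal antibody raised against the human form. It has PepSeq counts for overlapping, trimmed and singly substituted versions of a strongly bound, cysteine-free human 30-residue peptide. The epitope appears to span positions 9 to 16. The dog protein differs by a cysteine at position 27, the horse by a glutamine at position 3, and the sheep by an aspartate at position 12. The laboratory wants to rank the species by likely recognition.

The dog difference places a single cysteine in a peptide that otherwise has none, well outside the apparent epitope. Its score therefore needs special care.

**Question 1. Why not simply rank the three matching variants by score?**

The dog variant will probably lose enrichment, because an added cysteine tends to do that throughout a PepSeq peptide. No gain from bivalent dimers should be expected. The horse variant might land well above or below the human peptide, since other flanking replacements have no steady direction. A direct ranking could therefore reject a species whose epitope is intact.

**Question 2. How should the data be worked through?**

Begin by confirming the epitope from the overlaps and from trims of each end, kept at constant length by opposite-end padding with alanine, glycine, serine and threonine. Make sure that wild type and all 19 changes per site were assayed in triplicate among many nonbinders.

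Scale the counts to reads per million. Assign bins from buffer-only abundance, and remove each peptide's control mean. Compute Z = (value − bin mean) / bin standard deviation, with bin statistics drawn from the 95% highest-density interval.

Next comes the decisive comparison. Arrange flanking variants by incoming amino acid beside the wild-type range. Judge the dog variant against the median cysteine-to-wild-type Z ratio, and judge the horse variant against the spread of the non-cysteine changes.

Mark a site as critical when at least 12 of its 19 replacements average below a Z of 5, never on cysteine alone. Confirm that marked sites sit within the trimmed boundaries.

**Question 3. What should be bought, and how certain is the choice?**

Dog and horse are reasonable purchases if their changes behave like comparable flanking ones. Sheep ranks last if position 12 is critical and aspartate abolishes binding there. The cysteine tendency has limited support and is not established for folded proteins, reducing conditions or other assays. Recognition must be tested on the purchased proteins, with surface plasmon resonance or a similar technique if affinity matters.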